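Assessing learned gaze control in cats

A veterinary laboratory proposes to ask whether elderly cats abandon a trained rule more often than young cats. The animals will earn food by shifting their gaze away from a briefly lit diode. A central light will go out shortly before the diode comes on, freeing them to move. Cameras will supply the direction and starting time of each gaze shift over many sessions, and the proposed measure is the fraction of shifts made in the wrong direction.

Before interpreting that fraction, establish when the errors occur. Macaques released from fixation ahead of a cue perform below chance on eye movements made about 100 ms after it, and then improve rapidly to a plateau. Their still earlier movements are guesses. Should cats behave similarly, the quicker age group could appear less obedient while knowing the rule equally well.

The macaque timing cannot be assumed for cats, and even primate results differ by laboratory. Measure it by subtracting diode onset from the start of each first gaze shift, including the fastest. Call shifts within 45° of the goal correct and those within 45° of the diode errors, recording others separately. Plot correct / (correct + errors) against the interval in sliding 40 ms bins for each cat.

When nearly all responses occupy a plateau, keep the simple fraction. When accuracy is still rising at the longest intervals, try a more generous response window reaching beyond 300 ms. When it dips or rises and then flattens, compare the curves and count lapses within each age group's own flat region.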